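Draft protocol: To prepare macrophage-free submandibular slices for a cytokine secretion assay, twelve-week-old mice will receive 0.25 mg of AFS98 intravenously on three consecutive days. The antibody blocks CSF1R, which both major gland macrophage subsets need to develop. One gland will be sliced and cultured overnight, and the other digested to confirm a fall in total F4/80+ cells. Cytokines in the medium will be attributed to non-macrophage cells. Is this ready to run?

Comments: The draft treats a requirement for making cells as a requirement for keeping them alive over a few days. Mature populations can differ in how well they withstand a short interruption, and a combined count scarcely registers a small one that persists.

Here the abundant CD11c+CD206− macrophages should fall markedly, so the digest will pass your check. The scarcer CD206+ cells might nevertheless remain in the slices, and their cytokines would be credited to epithelium or stroma. They also look rarer by flow than by imaging, possibly because digestion releases them poorly.

Brief blockade can deplete these subsets unequally, so the slices can't yet be called macrophage-free. CD206+ cells can be relatively spared on your schedule and markedly reduced by 3 mg in total intraperitoneally. Those outcomes come from different labs with several differences in method, so a higher dose is no proven fix. Before starting:

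1. Treat a few mice with AFS98 and a few with isotype, using the intended route and harvest day.
2. Count each subset separately, in absolute numbers per gland.
3. Stain sections for IBA1 with CD163 to find survivors that digestion misses.
4. If CD206+ cells remain, describe the slices as depleted of CD11c+ macrophages, or adopt a method that you have verified removes both.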